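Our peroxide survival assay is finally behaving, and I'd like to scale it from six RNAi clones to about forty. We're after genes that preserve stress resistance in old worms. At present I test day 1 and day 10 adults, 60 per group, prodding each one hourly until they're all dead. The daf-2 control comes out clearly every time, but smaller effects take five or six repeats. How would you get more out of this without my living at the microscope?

I'd replace the hourly curves with a single scoring time, screen at one old age only, and save full curves for the hits.

- First check that day 10 is past the peak, since resistance to severe peroxide stress can rise until about then. This varies by lab and assay, so run empty vector worms at days 1, 3, 5, 8, 10 and 12 together, and screen later if day 10 shows no decline.
- Use your curves to choose the time when about 25% of old empty vector worms remain alive, which leaves room to see protection.
- Keep your current exposure format, with four wells or plates of about 20 worms per clone. Stagger the starts to match your scoring pace, and score blind.
- Run 10 to 14 clones per batch with daf-2, two empty vector sets and freshly diluted peroxide.
- Screen three independent cohorts, comparing each clone with its own day's controls. Daily variation is probably why small effects need so many repeats, so include batch in the analysis.
- Retest the best six to eight at day 1, the peak and the old age, which separates preserved resistance from a general increase. Sequence those inserts too.

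Start RNAi at L4 to avoid developmental effects, checking that daf-2 still works that way, and set up twice the worms you need to cover losses. Wash off bacteria consistently, because their catalase consumes peroxide.

A single time point will miss some subtle effects. If those matter, a scanner system such as the Lifespan Machine gives full curves unattended. A WMicrotracker is easier to set up, but it reads movement, which is already low at day 10.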